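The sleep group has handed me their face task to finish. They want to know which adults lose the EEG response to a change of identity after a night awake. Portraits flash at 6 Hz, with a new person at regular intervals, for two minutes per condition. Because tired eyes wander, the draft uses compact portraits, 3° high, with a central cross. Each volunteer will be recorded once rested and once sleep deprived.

To see a response disappear, I first need to detect it reliably in rested people. At 3°, central fixation would miss around half of them, and only about one in seven would pass at all of five positions across the face. Compact portraits therefore cost a lot of signal and offer no clear protection against wandering gaze.

I will raise the height to 6.7°, where detection reaches its plateau. With time for just one position, I will place the cross slightly below the nasion. The evidence for that spot is thin, so I will compare it with the eyes, nose and mouth in a rested pilot.

Even then, detection is around 85% per session. Using p^k for two sessions, a conservative 0.85², or about 72%, would pass both if sleep made no difference. One failed session cannot establish a loss, so I will repeat it and try other positions. A clear 6 Hz peak will only tell me that the visual system followed the flicker. Tired volunteers may also need longer recordings.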